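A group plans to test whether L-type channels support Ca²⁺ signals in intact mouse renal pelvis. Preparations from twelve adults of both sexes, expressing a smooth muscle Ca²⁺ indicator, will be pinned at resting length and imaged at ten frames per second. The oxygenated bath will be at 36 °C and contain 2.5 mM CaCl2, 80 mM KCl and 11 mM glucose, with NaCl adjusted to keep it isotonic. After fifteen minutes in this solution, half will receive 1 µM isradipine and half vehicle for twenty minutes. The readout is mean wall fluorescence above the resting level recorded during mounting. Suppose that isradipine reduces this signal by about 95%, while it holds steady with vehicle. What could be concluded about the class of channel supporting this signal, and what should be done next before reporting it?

The obvious reading is that L-type channels carry the signal. The main challenge is selectivity, because 1 µM isradipine can also inhibit T-type channels, which are present in the renal pelvis.

The bath largely settles this. Assuming about 140 mM internal potassium, the potassium equilibrium potential is 61 × log(80/140), or roughly −15 mV. Fifteen minutes near that voltage should inactivate T-type channels almost completely, whereas L-type channels retain a sustained current. Depolarisation also favours dihydropyridine binding to L-type channels. T-type block is therefore a poor explanation for losing 95% of the signal.

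High potassium could release transmitters from nerves in the wall, but release depends mainly on channels that are relatively insensitive to dihydropyridines, so a presynaptic action is unlikely to explain such a complete effect. Lowered sodium could encourage calcium entry through sodium-calcium exchange, but that route should persist in isradipine. Store release might amplify the signal, which would still leave it dependent on L-type entry.

Bleaching, solvent effects and tissue rundown would also appear with vehicle, where the signal holds steady. Relaxation could shift the wall, but pinning and spatial averaging make movement an implausible cause of a near-complete return to baseline. Light can degrade dihydropyridines, but that would weaken the inhibition rather than create it.

What the potassium does limit is the scope of the claim. It overrides normal pacemaking and selects for channels that stay available during depolarisation, so the result says little about which channels initiate spontaneous transients or peristalsis. It also does not distinguish among L-type subtypes.

It can be concluded with high confidence that the sustained, potassium-evoked Ca²⁺ signal in renal pelvic smooth muscle depends predominantly on L-type channels. No further experiment is needed for that claim, and the next step is to report it in those terms.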